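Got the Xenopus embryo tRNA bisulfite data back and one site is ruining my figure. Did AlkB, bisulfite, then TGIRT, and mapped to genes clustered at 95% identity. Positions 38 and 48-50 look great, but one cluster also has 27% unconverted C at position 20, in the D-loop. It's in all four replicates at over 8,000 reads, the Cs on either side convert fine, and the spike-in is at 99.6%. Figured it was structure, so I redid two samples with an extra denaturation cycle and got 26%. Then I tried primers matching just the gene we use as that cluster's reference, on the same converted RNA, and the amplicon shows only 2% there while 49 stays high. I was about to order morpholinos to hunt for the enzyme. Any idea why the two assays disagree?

My best bet is that other genes in the cluster encode T at position 20, and that this U carries a modification TGIRT partly misreads as C. Against a reference with C, that scores as failed conversion, whereas your specific amplicon sees a gene whose ordinary C converts. Depth, replicates and an unmodified spike-in cannot expose this error. Hold off on the morpholinos.

These are the possibilities, likeliest first.

1. Other members carry a modified U, probably acp3U. It occurs at 20 and 20a, survives AlkB and causes misincorporation. The fix is to split the cluster and call methylation only where the source gene encodes C.

2. Another member has a truly resistant C. This could be m5C, or m3C that escaped AlkB. Residual m3C should give mismatches without bisulfite that increase when you omit AlkB.

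3. The amplicon selects against modified molecules. This matters mainly if you changed reverse transcriptase, since a modification that stops the enzyme removes those molecules from the product. Repeating with TGIRT would check that.

The quickest test needs no new data. Align the cluster's genes, including both homeologs if this is laevis, and inspect position 20 by eye because D-loop alignments slip easily. Then sort the reads using differences elsewhere that survive conversion, ignoring C/T differences. Never sort on position 20 itself, because misreads pass as the C variant. If the retained Cs belong to genes encoding T, you have your explanation.

To confirm, sequence an AlkB-treated, no-bisulfite TGIRT library, or an amplicon specific to the suspect genes. A modified U should still give C calls on T-encoding genes, often with other mismatches or stops, while m5C reads as clean C on a C-encoding gene. If the genes cannot be separated, look for the same signature in clusters encoding only T there. To establish that it is acp3U, purify the tRNA with a biotinylated probe and use LC-MS. I would only hunt for a methyltransferase once the signal is tied to an encoded C.

For the figure, remap with the cluster split, or mask position 20 and explain that it probably reflects a misread modified U. Screen your other clusters for mixed C/T positions at the same time.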